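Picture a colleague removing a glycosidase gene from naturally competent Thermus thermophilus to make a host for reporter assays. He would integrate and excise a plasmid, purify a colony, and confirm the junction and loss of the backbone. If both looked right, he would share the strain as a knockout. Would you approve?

He should first show that the gene is nowhere in the genome, which neither check does. In competent Bacillus subtilis, this procedure can leave a copy elsewhere. The evidence is scant, and for Thermus it is only a risk.

I would try PCR with two primers inside the deleted DNA, avoiding paralogs, with parental and water controls and an unrelated locus amplified from the clone. If a band survives restreaking and fresh DNA, he should discard the clone. Approve it once that reaction is negative and the controls work.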